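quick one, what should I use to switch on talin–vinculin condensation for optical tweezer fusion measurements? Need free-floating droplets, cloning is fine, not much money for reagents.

Use full-length vinculin carrying N773A/E775A plus K944Q/R945Q/K1061Q, and start condensation by mixing it with full-length talin-2 (talin-1 gives smaller droplets). Vinculin's head holds its tail through two contacts, and both need disrupting to link closed talin into a network. The familiar N773A/E775A alone weakens only one and gives essentially no droplets in this buffer. The mutations cost you only mutagenesis and a bacterial prep.

1. Keep the proteins separate and spin out aggregates just before use.
2. Start with about 2 µM talin and 2 to 6 µM vinculin in 20 mM HEPES pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM DTT and 0.25% methylcellulose. Count the salt carried in with your stocks.
3. If droplets are scarce, raise the protein or try 2 to 3% PEG 8000. Keep the crowder constant, since it affects fusion, and check each protein alone.
4. Block the glass with BSA or casein, and trap droplets well above it before they settle.
5. Bring similarly sized droplets together at the lowest workable laser power. The slope of relaxation time against radius estimates the ratio of viscosity to surface tension.

Record the time since mixing and measure early, because ageing can slow or arrest fusion.

If the mutant is too weak, relieve talin-2's autoinhibition as well with E1772A. PIP2 vesicles with wild-type vinculin are the alternative when you want physiological activation, but they cost more and put membrane into your droplets.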